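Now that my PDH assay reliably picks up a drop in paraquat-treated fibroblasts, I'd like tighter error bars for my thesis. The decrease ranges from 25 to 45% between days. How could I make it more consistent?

My best bet is variation in the paraquat response itself, which depends heavily on cell density and metabolic state. To check, assay aliquots of one frozen control and treated pair on three days. If their ratio holds steady, concentrate on the cultures; if it wanders, concentrate on the assay.

1. Standardize the cells. Seed by count, stay within a few passages, use one serum lot and fix the time between feeding and treatment. Keep medium pyruvate constant, since it scavenges peroxide.
2. Standardize the dose. Paraquat is hygroscopic, so make one stock, freeze single-use aliquots and treat from a master mix.
3. Preserve phosphorylation. Harvest quickly on ice, alternating control and treated dishes. For native activity, include about 10 mM fluoride and 5 mM dichloroacetate if your assay tolerates them.
4. Tighten the measurement. Load equal protein, run triplicates and fit the same linear window. Be cautious about normalizing to citrate synthase unless you know paraquat leaves it unchanged.
5. Check your reductants. Peroxide can inhibit PDH by reversibly oxidizing its E2 subunit, DLAT, so DTT could erase a variable part of your drop. This may not hold in every system, so extract one pair with and without DTT, and omit it if the drop shrinks.

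A 25 to 45% decrease is respectable reproducibility for this experiment. For the thesis, aim for five or six independent days, with the number fixed beforehand. Show the paired points, run a paired t test on log activities and report the mean ratio with its confidence interval, which keeps daily baseline shifts out of your error bars.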